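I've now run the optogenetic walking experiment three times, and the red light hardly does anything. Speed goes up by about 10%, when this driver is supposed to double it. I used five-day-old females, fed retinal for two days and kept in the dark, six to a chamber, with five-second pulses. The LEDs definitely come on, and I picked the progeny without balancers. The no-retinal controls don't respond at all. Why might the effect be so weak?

My best bet is that too little light is reaching the flies, with too little retinal a close second. A small response that disappears without retinal suggests the cross and channel are working but underdriven.

Measure the intensity at the chamber floor, through the lid and any diffuser, since LEDs can look bright and still be weak. Assuming this is CsChrimson, you want roughly 590 to 660 nm, and I'd test a series from about 0.01 to 0.5 mW/mm². Move the LEDs closer or raise the current, and check that the controller isn't dimming them through a low duty cycle. Include the low settings, because overdriving some neurons makes flies stop or stumble. Run the no-retinal controls at every level to catch startle or heating.

Two days of retinal is on the short side, particularly if the stock is old or was only dripped onto the food. Mix fresh all-trans-retinal into cooled food at 0.4 mM and feed for four or five days in the dark, changing vials every two days.

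The third possibility is that the measurement hides the effect, and you can check that today. Plot speed in quarter-second bins around light onset, separately for each pulse. A brief doubling can average out to 10% over five seconds, in which case use a shorter window. If the response fades over successive pulses, leave a minute or more between them. If baseline speed is already high, the flies have little room to accelerate, so let them settle for 15 minutes under infrared. Also check that the tracker isn't losing them when the LEDs come on.

For the next run, test your current and fresh retinal preparations side by side across the intensity series. Improvement with brightness points to light, while a gap between preparations points to retinal. If neither helps, check expression using the channel's fluorescent tag, and match the original study's effector insertion, sex, pulse pattern and group size.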